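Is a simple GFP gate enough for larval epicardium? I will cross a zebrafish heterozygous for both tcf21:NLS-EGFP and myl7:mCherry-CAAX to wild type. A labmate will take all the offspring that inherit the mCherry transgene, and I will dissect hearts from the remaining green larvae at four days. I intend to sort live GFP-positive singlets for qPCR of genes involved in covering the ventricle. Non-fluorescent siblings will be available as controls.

Your larvae will carry only the epicardial reporter, since every fish with the myocardial transgene goes to your labmate. That makes your gate the right one.

Extra care is needed when both of those reporters are in the same larval heart. Some epicardial cells on the ventricle then show faint mCherry, and anyone who rejects two-colour events loses them, probably leaving a sample weighted towards the outflow tract. With such fish, you would locate the double positives by confocal imaging before choosing a gate.

Nobody has settled whether that faint signal reflects expression in the epicardium or labelled membrane from adjacent muscle, but both explanations require a transgene that your fish lack. You have no mCherry signal on which to reject a ventricular cell.

Use hearts from the non-fluorescent siblings to establish background, remove debris, dead cells and aggregates in the normal way, and collect all the GFP-positive singlets for your qPCR.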